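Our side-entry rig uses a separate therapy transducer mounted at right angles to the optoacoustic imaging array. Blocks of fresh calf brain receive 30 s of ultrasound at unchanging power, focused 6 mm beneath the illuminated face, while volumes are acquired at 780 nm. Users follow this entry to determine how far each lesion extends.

Contouring peak enhancement may label the destroyed center as spared, since coagulation can dim it mid-exposure, probably by scattering light away.

1. Average fractional change from baseline in thin ellipsoidal shells aligned with the therapy beam, because heating follows that axis.
2. Fit A(1 − exp(−t/τ)) to power-on frames, since cooling would mimic damage.
3. Put the edge in the outermost shell whose above-noise rise breaks off (initially R² < 0.95), because intact tissue tends to plateau.
4. Confirm against sectioned blocks, as experience varies among labs.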